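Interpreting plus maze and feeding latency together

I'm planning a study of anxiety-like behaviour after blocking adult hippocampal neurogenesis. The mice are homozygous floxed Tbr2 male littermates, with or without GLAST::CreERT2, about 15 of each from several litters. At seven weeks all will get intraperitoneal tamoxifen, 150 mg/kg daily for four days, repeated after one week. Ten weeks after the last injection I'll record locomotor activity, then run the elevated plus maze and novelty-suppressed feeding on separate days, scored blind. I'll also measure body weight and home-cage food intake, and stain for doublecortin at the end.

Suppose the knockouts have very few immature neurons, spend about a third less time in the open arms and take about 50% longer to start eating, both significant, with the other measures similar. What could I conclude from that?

Only your knockouts carry GLAST::CreERT2, which in the knock-in line also replaces one copy of a glial glutamate transporter gene. To explain your result, the driver would have to shift both behaviours substantially by itself. That is unlikely, since one GLAST copy remains, GLT-1 handles most forebrain glutamate uptake, and tamoxifen-driven Cre activity will have subsided long before testing. Tamoxifen-treated Cre-negative littermates are a reasonable standard control here, although only a Cre-only group would formally exclude a driver effect.

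You could conclude that inducing Tbr2 deletion strongly depletes immature neurons and increases anxiety-like behaviour in male mice. The agreement between tests is persuasive because one relies on exploration and the other on hunger. Similar locomotion argues against inactivity as the reason for avoiding the open arms, while similar weight and home-cage intake argue against poor appetite as the reason for delayed feeding. Together, the findings would support a role for adult neurogenesis in restraining anxiety-like responses to novel, exposed places.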